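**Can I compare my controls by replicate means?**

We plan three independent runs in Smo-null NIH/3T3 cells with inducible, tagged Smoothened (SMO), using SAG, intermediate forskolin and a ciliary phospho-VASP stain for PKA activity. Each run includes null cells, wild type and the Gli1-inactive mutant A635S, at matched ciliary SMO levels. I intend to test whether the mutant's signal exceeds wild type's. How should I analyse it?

**Best answer**

Counting on a transcription-dead mutant to fail a second assay can mislead, whenever it retains what that assay detects. W622A/R632A/R633A, for instance, can still suppress this reporter, and nobody knows why.

Your mutant, however, is A635S, designed to convert the pseudosubstrate into a substrate. Its weaker suppression is known from the reporter itself, in the system you describe, so your expectation doesn't depend on Gli1.

Use the ordinary analysis. Segment cilia on GFP, dilate the masks by about ten pixels, and subtract the surrounding ring's mean in each channel. Divide phospho-VASP by GFP and compare replicate means, paired by run. Labs report mixed results with these mutants, so check in that comparison that A635S lies above wild type. It needn't reach null.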